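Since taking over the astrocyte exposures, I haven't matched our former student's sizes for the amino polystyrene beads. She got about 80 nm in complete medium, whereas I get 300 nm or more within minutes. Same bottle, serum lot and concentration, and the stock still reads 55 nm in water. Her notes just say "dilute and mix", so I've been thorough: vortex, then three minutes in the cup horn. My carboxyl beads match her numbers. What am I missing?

My best bet is the cup horn. Sonicating in serum-containing medium can aggregate amino beads at settings that suit carboxyl beads, though the mechanism is uncertain. Your 55 nm stock has little to break up, and "dilute and mix" probably meant just that.

The other likely difference is mixing order. Adding medium onto concentrated amino beads briefly leaves too little protein to coat them, encouraging bridging.

Predilute the unsonicated stock in water, then pipette it into the full volume of complete medium while swirling. Vortex and split that sample, give half your usual three minutes in the cup horn, and measure both immediately and at 30 minutes. If only the sonicated half grows, you've found it, so just vortex from now on. If both do, try a more dilute intermediate and fresh medium, checking the pH, since bicarbonate medium turns alkaline in air. Prepare them just before dosing, as even vortexed amino beads can cluster over hours in medium.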